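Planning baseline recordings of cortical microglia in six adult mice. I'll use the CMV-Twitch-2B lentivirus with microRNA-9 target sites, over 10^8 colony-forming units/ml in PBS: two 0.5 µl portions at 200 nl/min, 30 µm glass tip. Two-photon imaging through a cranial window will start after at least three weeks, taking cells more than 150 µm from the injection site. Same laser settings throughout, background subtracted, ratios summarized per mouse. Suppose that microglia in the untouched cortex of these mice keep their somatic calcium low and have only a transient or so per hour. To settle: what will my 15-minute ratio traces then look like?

Let's start with the event budget. One transient per hour gives us 0.25 per 15-minute trace, so, if they arrive randomly, about 78% of traces contain none, 19% contain one and 3% contain more. An event lasting roughly 10 to 30 seconds occupies only a few percent of even an active trace.

Now we ask whether our cells still resemble untouched ones, since the wound, virus or sensor could leave them activated. We deliver 1 µl over five minutes, containing upwards of 100,000 infectious units. That fluid spreads hundreds of micrometres, so our 150 µm margin avoids the track but not viral exposure. Timing is our better protection. The acute response peaks over days, the vector doesn't replicate, and after three weeks the remaining reaction should lie mainly along the narrow track. To make most traces active, we would need about a threefold rise in rate across the sampled cells. That is unlikely in ramified cells under a clear window, provided the window has also had weeks to settle.

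Could the sensor hide events? Twitch-2B has a Kd of roughly 200 nM, against resting calcium of perhaps 50 to 100 nM, so we have both sensitivity and headroom. It responds within a second or a few, faster than the expected transients. Its buffering may round off peaks, but shouldn't erase substantial ones.

So we should see mostly flat traces at a low, steady ratio, with modest baseline differences between cells. About one trace in four or five will show an isolated rise that returns to baseline. With ten cells per mouse, that means only two or three events, and an occasional mouse with none. Such quiet traces are the expected resting result, and sampling at about 1 Hz with modest laser power should capture them well.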